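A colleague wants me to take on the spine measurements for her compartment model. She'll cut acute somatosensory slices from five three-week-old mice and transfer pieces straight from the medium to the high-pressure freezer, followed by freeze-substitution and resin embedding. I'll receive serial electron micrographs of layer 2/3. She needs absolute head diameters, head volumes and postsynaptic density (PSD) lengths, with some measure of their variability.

Absolute head sizes from young mouse slices make me think about preparation. With chemical fixation and dehydration, heads end up around a fifth narrower than with high-pressure freezing, although PSD lengths show no clear change. The finding isn't uniform across labs. For fixed blocks, I'd try the model with and without a 1.81-fold head volume, and check against frozen samples if that altered the outcome.

But her pieces go directly from medium to freezer. The factor exists only to translate fixed sizes into frozen ones, and mine will already be frozen sizes. Using it would add about 80% to the volumes for no reason. Ordinary morphometry is what this job needs.

I'll start by confirming the pixel calibration and estimating section thickness, since both feed directly into volume. Next I'll screen for ice damage, using exclusion rules written before I look at any sizes.

Then I'll choose fields by systematic random sampling and select spines with a disector, so large heads aren't favoured just because they appear in more sections. I'll leave enough sections on either side to follow each selected head to its ends.

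For every spine, I'll outline the head on each section, with one consistent rule for where the neck begins. Volume is the sum of those areas times section thickness. I'll take diameter at the widest part of the reconstructed head and trace PSD length along the membrane. Retracing a coded subset will tell me how repeatable I am.

Finally, I'll calculate medians and spreads for each mouse, treating the animal as the replicate. I'll describe the values as coming from frozen, freeze-substituted tissue, since it isn't settled which preparation best reflects life. She'll get the diameters, volumes and PSD lengths exactly as measured.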